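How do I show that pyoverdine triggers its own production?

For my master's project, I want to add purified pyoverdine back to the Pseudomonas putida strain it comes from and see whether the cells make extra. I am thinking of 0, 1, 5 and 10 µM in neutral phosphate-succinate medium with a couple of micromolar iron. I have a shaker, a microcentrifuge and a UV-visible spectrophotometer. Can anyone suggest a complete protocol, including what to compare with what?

The first thing most people would try is ferric chloride in every tube, with and without pyoverdine. Unfortunately, that hides the stimulation. In this medium, 2 µM FeCl3 induces synthesis on its own, whereas fresh 2 µM FeSO4 keeps it negligible for two days, even though Fe(II) oxidizes in air. Cultures receiving 10 µM of their own pyoverdine land at one level with either salt, above the ferrous control but beneath the ferric one. This is established for P. putida GB-1, so assume the salt could matter for your strain and start with ferrous sulfate.

1. Leave your glassware in acid for at least two days, then give it 6–7 rinses with ultrapure water.
2. For each liter of medium, use 6 g K2HPO4, 3 g KH2PO4, 1 g (NH4)2SO4, 0.2 g MgSO4·7H2O and 4 g succinic acid. Bring it to pH 7 and sterilize it.
3. Lay out two sets of 5 mL cultures, each with your four pyoverdine doses in triplicate.
4. Make a fresh FeSO4·7H2O solution, filter it at 0.2 µm, and add it to one set at 2 µM. Give the other set 2 µM FeCl3. Iron goes in last as a precaution against precipitation.
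5. Mix a loopful of cells into 1 mL of medium and inoculate each tube with 10 µL.
6. Grow for two days at room temperature, shaking at 150 rpm.
7. Centrifuge samples for 5 minutes at 13,000 g and read the supernatants at 400 nm, diluting if necessary.
8. Convert to concentration with ε = 19,000 M⁻¹ cm⁻¹ and subtract what you added. For example, a reading of 0.57 in a 1 cm cuvette would mean 30 µM in total, or 29 µM newly made after a 1 µM dose.

In the ferrous set, expect almost no pigment without a supplement and tens of micromolar with just 1 µM. Show both sets in your thesis, and report induction as net production above the zero-dose FeSO4 control.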